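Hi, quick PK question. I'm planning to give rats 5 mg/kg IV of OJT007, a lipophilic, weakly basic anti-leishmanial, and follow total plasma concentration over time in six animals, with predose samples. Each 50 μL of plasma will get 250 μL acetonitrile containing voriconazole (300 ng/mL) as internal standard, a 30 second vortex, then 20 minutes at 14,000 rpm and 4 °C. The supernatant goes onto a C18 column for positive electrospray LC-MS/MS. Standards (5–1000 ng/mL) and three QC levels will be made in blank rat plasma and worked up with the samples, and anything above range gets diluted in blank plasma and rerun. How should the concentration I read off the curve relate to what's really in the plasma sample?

In the plasma sample, a lipophilic weak base will probably be largely bound to albumin and α1-acid glycoprotein. Any drug in blood cells has already been removed, which is appropriate for a plasma measurement. Five volumes of acetonitrile then denature the proteins, halt enzymatic conversion and release bound drug into roughly 83% organic solvent, where it should dissolve well and have little tendency to stick to the tube.

At centrifugation, some drug could leave with the pellet, and voriconazole, being structurally different and added with the solvent, would not necessarily track that loss. However, reversible binding rarely survives these conditions to a large extent, and the standards lose drug to the same kind of pellet. Even if recovery were only 60%, it would be 60% in both and would cancel. A 15% bias would require recovery of about 51% in the samples against 60% in the standards. That is unlikely, since spiked and circulating drug equilibrate with the same proteins, and dilution in blank plasma preserves the match.

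The supernatant then carries the drug through the column to the electrospray, where phospholipids could suppress its signal. This too is shared with the standards. Only dosed animals contribute metabolites and vehicle, but most metabolites differ in mass or retention time. A vehicle such as PEG or polysorbate would matter only if it coeluted with the drug or internal standard, mainly at the earliest times, and nothing given suggests that it does.

The concentration read from the curve should therefore match the true total plasma concentration of parent OJT007, bound plus free, within ordinary assay error of about ±15%, or ±20% at 5 ng/mL, provided the QCs pass. Reruns need multiplying by their dilution factor. No correction should be made for recovery or the sixfold precipitation dilution, because the calibration already includes both.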